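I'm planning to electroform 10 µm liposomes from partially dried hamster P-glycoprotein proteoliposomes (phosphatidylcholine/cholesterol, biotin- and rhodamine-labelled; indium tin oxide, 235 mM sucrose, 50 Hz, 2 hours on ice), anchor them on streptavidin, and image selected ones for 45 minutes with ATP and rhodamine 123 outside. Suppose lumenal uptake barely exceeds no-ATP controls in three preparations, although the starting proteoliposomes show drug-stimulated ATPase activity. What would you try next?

The ATPase result tells you the protein worked before drying and electroformation, but says little about what survived or reached the giant liposomes. Could nested bilayers be hiding good transport by keeping dye out of the lumen? Most of the liposomes you imaged would have to be multilamellar, in all three preparations. Electroformation gives mostly unilamellar vesicles, and your membrane label lets you skip those with unusually bright rims or internal membranes, so that's an unlikely explanation.

Drying is the stronger suspect, since it can inactivate membrane proteins, and the sucrose added for swelling comes too late to protect them. Protein could also remain on the slide while the lipid swells away.

I'd next harvest the giant liposomes, pooling chambers if needed, and measure their P-glycoprotein content and drug-stimulated, vanadate-sensitive ATPase activity alongside the starting material. Little protein would point to poor incorporation, and preserved activity to the transport assay. If protein is present but inactive, dry more gently with a little trehalose or sucrose, or switch to hydrogel-assisted swelling.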